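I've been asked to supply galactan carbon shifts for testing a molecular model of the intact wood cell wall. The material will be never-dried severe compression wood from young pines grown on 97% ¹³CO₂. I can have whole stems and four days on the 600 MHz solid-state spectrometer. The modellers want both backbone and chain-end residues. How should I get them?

Sensitivity is the usual worry with carbon correlations, but 97% labelling takes care of that.

I'm less comfortable choosing an experiment from how this polymer behaves elsewhere. Motion depends on surroundings: a chain held still in many conformations gives broad lines and responds poorly to methods that favour moving chains. Galactan is mobile in primary walls, but in compression wood it's relatively immobile and disordered, even without drying. Its lines overlap cellulose, so INADEQUATE, however polarised, would leave the modellers with half a table.

I'll read each residue from its distinctive C4 instead. That means cross-polarisation proton-driven spin diffusion (CP-PDSD), with 30 ms mixing to keep transfer mostly within a residue. I'll run galactan-poor opposite wood from the same stems identically, then subtract its slices from the compression-wood slices at 78.5 ppm for the backbone and 69.5 ppm for chain ends. I'll scale first on cellulose C4 at 89 ppm, vary the factor, and send only shifts that stay put.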